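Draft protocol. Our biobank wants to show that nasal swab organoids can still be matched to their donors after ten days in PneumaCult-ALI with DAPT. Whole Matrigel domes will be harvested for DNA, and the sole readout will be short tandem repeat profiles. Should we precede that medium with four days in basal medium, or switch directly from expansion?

Comments. An immediate switch takes clusters in whatever shape they have, and those without a cavity probably lack space for inward-pointing structures. Nasal organoids often stay solid, unlike lung ones, and can end up poorly ciliated. Four days in growth-factor-free Advanced DMEM/F-12 can open them first, though results across labs are uneven and anyone studying cilia should check this.

That shortfall matters only if the measurement depends on ciliation. Your organoids may well beat poorly, but a cell carries the same repeat alleles with or without cilia. Take the shorter route.

1. Change directly from expansion medium to complete PneumaCult-ALI with 10 µM DAPT.
2. Refresh every other day for ten days.
3. Extract DNA from solid and hollow organoids alike, and compare each profile with its donor's.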